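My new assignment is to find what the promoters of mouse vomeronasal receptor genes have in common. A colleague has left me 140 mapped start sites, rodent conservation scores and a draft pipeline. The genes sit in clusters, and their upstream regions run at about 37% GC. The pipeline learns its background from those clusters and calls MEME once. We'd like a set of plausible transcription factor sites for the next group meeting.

At 37% GC, these are far more AT-rich than typical mouse promoters. If a homeodomain protein binds here, its short site will resemble what the cluster model already expects. Modest enrichment could vanish in a search across every possible motif, and I'd never see the candidate.

So I need a second background from all mouse promoters. After removing recent duplicates, I'll run both with the same settings, at 200 bases and then 500, add Weeder, and take the union. Simply swapping backgrounds could cost me other motifs.

That will admit some compositional junk, which I can filter later. Does each motif occur more often than in 10,000 dinucleotide-preserving shuffles? Does the proximal window beat its equally long upstream neighbor in a one-sided binomial test at 0.5? Are its bases more conserved than other promoter bases by one-sided rank-sum? I'll correct for motif number and look at position plots even for failures.

This strategy has only narrow evidence behind it, so I'll also scan known matrices to see whether discovery overlooked anything.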